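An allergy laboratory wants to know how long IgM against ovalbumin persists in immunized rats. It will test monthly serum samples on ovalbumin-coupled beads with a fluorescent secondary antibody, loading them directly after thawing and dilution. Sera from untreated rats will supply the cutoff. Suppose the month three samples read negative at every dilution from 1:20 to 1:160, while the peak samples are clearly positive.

**1. What could a quick conclusion get wrong?**

It could declare IgM gone too soon. In mouse bead assays, complement suppresses unheated serum signals roughly two- to tenfold at 1:20, and only stronger samples stay positive.

**2. Doesn't the dilution series exclude that?**

No, dilution rescues abundant IgG but not weak IgM.

**3. What comes next?**

The effect isn't established for rats or ovalbumin, and labs' results differ. Plate late bleeds and negatives together, both as usual and heated (56°C, 30 minutes) at 1:20. If heating improves their separation, measure persistence that way against heated negatives.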